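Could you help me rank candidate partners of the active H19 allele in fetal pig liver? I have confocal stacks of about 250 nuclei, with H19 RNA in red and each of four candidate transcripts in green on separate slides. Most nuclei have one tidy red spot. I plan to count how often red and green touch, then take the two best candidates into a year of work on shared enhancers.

Hold the ranking until you know that red marks the gene. H19 RNA can form one compact spot far from both alleles, so you could spend that year on the wrong partners.

Develop the RNA signal with tyramide, denature, and hybridize a differently coloured DNA probe for H19. In nuclei showing both alleles, measure the 3D distance from the spot to the nearer one against a cutoff based on your resolution. Validate each candidate likewise. If spots consistently adjoin their loci, rank contacts using the DNA signals. Until then, your counts describe only proximity between RNAs.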